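## The closest core-gene match can be the wrong cluster

When several type II polyketide synthase (PKS) clusters in a *Streptomyces* genome match a reference moderately, the best match is not always the producer. In *Streptomyces* sp. CA-256286, two clusters match a partial, putative griseusin reference at roughly 70–80% nucleotide identity. The real griseusin producer scores lower on every reference gene. Only its competitor has the cluster for auricin, a close structural relative of griseusin, among its top database hits.

Yet the weaker match makes the backbone and carries homologs of the genes for the product's distinctive sugar, forosamine. The usual approach of picking the best match therefore fails here. So does the tempting compromise that the better match builds the backbone while the weaker one decorates it. At moderate identity, use scores only to shortlist candidates.

A possible reason is that similarity among conserved core genes reflects ancestry more than final structure. Alternatively, the reference itself may be misassigned.

## Check which cluster tracks production

Results differ between labs, so check this in your own strain. Compare each candidate's ketosynthase transcript, for example by RT-qPCR, in matched producing and nonproducing cultures. A cluster that alone rises with the product is the likely source.

## Try a single-cluster explanation first

The first thing to try in place of ranking is locating the genes for the product's distinctive decorations. Search the whole genome by tblastn with characterized enzymes, such as the spinosyn proteins SpnO, SpnN, SpnQ, SpnR and SpnS for forosamine. If the best hits group with a complete minimal PKS (ketosynthase, chain length factor and acyl carrier protein), hypothesize that this cluster makes the whole molecule.

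Leave N-acetylcysteine adducts out of this reasoning. They likely arise from general detoxification by the cellular thiol mycothiol, whose genes can lie elsewhere, even inside the competing cluster.

A workable confirmation is to inactivate the candidate's ketosynthase or chain length factor, then look under producing conditions for product loss and restoration by complementation.

## When to trust the ranking

A near-identical match across a complete, experimentally verified cluster remains strong evidence. How often ranking fails at moderate identity isn't established, nor is how well decoration genes predict the producer. Those genes cannot separate candidates that share them.

When matches are moderate and only one candidate holds both a minimal PKS and the distinctive decoration genes, provisionally assign the whole molecule to it and test it first, even if its core genes score lower.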